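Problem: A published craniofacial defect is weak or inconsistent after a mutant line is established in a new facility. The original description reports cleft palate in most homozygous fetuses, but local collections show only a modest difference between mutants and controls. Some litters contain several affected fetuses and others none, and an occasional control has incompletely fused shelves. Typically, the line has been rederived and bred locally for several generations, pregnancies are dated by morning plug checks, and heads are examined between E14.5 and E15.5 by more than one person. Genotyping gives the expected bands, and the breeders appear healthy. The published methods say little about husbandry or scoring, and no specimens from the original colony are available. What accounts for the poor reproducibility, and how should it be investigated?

The likeliest cause is scoring too early. Palatal shelves normally elevate and fuse around E14.5 to E15.5, so imprecise plug dating makes young controls look affected and confuses delay with clefting. Collect several litters at E17.5 to E18.5, remove the mandibles, and have two blinded observers score against written criteria. Count resorptions and check genotype ratios for lost mutants.

If penetrance remains low, consider these causes in order:

- Genetic background may have shifted. Run a SNP panel and backcross to the published substrain.
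- Diet or maternal stress may differ. Ask the authors about chow and housing, then match them.
- The allele may retain function despite correct bands. Sequence it and check transcript or protein.

If mutant palates simply close late, the original report may have counted delay as clefting. If littermate controls remain affected despite accurate timing, and the gene acts in the mother or placenta, add concurrent wild-type × wild-type matings to check for an effect on the whole litter.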